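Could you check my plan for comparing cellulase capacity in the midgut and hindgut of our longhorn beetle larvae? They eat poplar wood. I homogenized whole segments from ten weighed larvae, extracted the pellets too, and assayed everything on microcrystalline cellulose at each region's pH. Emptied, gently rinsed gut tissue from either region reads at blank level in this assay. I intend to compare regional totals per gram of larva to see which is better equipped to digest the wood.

Your rinsed tissue reads at blank level in both regions, so the activity in your homogenates comes from the gut contents. Whole segments mislead when one region holds a larger share of its enzymes in the wall, where they probably cannot reach swallowed wood. Your walls contribute nothing measurable, so go ahead as planned. Scale each assay rate to its full extract volume, add the supernatant and pellet extracts, and divide by body mass. Then compare midgut with hindgut within each larva, and report the result as cellulase capacity.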